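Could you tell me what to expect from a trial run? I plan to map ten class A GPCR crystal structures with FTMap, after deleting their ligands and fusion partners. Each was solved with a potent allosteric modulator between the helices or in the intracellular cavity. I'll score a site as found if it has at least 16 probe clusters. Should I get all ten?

Closed pockets would be the usual concern, but yours were crystallised around their modulators.

Look instead at your definition of "found". An absolute floor hides any real class that tends to sit beneath it, as when imaging software mistakes cortex dimmed by EEG equipment for space outside the brain. Your allosteric sites are that dim cortex. Expect around six to pass, tempting you to think that mapping missed the others.

Sixteen is a soluble-protein criterion. These pockets can bind potent ligands with 7 to 13 clusters, probably partly because rival sites use up probes. Count a site as found if it ranks in the top three of FTMap or FTSite, summing adjacent hot spots before calling a miss. That should recover most or all of your ten.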